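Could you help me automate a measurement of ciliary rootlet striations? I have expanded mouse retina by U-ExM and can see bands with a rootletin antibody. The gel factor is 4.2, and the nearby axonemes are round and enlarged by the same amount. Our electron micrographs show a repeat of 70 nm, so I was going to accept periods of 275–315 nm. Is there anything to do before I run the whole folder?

Measure the rootlets before narrowing that window, because axonemes cannot calibrate another structure. Trypanosome corset microtubules lie about 300 nm apart, apparently expanded sixfold, when gel, cell length and axonemes suggest about 4.7. Your rootlets could deviate in either direction.

Fourier-transform average projections of about ten flat rootlet segments, and search across the bands at 0.8–2 times your prediction, roughly 235–590 nm. Confirm that the dominant frequency band alone rebuilds the striations and that removing it largely erases them. Centre your window on the measured mean, covering the variation between segments.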